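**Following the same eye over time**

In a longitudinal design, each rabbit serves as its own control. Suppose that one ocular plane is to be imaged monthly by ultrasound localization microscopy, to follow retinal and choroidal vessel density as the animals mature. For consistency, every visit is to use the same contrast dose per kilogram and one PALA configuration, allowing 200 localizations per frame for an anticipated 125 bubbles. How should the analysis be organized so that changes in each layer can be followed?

Establish at the first visit that the processing preserves both layers. Identical settings can simply repeat the same loss every month. In two-dimensional rabbit eye imaging, PALA with a cap of 200 shows no retinal vessels in data that reveal them once the cap is lifted. Setting the cap above the anticipated bubble count does not prevent this, and the blank layer is easily mistaken for a feature of age or blood flow.

Begin with a diagnostic reconstruction. Take the baseline recording, disable the cap, and hold all other parameters constant. Tabulate detections frame by frame, then inspect the retina alongside the avascular vitreous. The emergence of coherent vessels above the vitreous background identifies the cap as the cause. Continued absence directs attention to the filters, the imaging plane, sensitivity and real perfusion.

The diagnostic image should not become the first point on the time course, because uncapped PALA generates enough spurious localizations in this organ to make quantification unreliable.

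For the measurements, record at 15.625 MHz and 1,000 frames per second, where the following procedure yields two distinct beds with little background. Align the frames using phase correlation. Remove clutter by singular value decomposition over 800 frames with an adaptive cutoff, followed by a high-pass filter at 50 Hz. Calculate the standard deviation of intensity in the vitreous and subtract it from all the data. Divide the signal according to flow direction, and locate bubbles with a Gaussian kernel of 3 × 3 pixels. Join detections using Kuhn-Munkres assignment, rejecting tracks shorter than 10 consecutive frames.

The benefit is that of the procedure as a whole, which departs from PALA in localization, clutter cutoff and denoising together. Reproduce every stage before experimenting with any, then fix the protocol and apply it to all visits, including the baseline.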